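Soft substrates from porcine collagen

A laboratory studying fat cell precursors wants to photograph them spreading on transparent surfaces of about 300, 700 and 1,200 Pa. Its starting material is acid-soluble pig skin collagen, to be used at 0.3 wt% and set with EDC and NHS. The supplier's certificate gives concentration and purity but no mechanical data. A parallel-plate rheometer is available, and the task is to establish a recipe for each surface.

A calibration assembled from standard coupling recipes may wrongly suggest that the material cannot be tuned. Such recipes use NHS:EDC molar ratios of 0.5 to 1, at which directly gelled tilapia collagen stiffens irregularly. The most important choice is therefore to begin at a ratio of 0.1. Some NHS is still needed, since omitting it costs half to two thirds of the stiffness.

The dose range comes next. At this ratio, tilapia collagen barely gels with 10 mM EDC, runs from about 150 to 1,500 Pa between 22 and 100 mM, and then reaches a plateau. Excess reagent does not soften it. These values are not established for porcine collagen, and the following procedure tests whether they transfer.

1. Hold the collagen in dilute HCl at pH 3. Use no neutralizing buffer, because the resulting fibrils cloud the gel.
2. Dissolve the reagents freshly in water with NaCl for final EDC concentrations of 22, 50 and 100 mM and NHS concentrations of 2.2, 5 and 10 mM. Match the salt across samples.
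3. Combine the ice-cold solutions and shake about 20 times. Centrifuge at 1,000 rpm for one minute at 4 °C, then return to ice.
4. Dispense 2 mL into each 35 mm dish without delay, and leave overnight at 25 °C.
5. Wash in six changes of PBS, allowing 40 minutes for each.
6. After 24 hours, measure the storage modulus, G′, at 37 °C. Accept clear gels about 1.5 mm thick whose G′ exceeds the loss modulus across the frequency sweep. Thin or erratic samples probably need more crosslinker.
7. For a target modulus G, calculate the EDC concentration as C = C₁ + (G − G₁)(C₂ − C₁)/(G₂ − G₁), using the two measured points that bracket it. A single line through all the points would hide any flattening.

Confirm each final recipe, and recalibrate whenever the lot, salt or pH changes. Seed cells only on top of washed gels, adding an adhesive coating if needed.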